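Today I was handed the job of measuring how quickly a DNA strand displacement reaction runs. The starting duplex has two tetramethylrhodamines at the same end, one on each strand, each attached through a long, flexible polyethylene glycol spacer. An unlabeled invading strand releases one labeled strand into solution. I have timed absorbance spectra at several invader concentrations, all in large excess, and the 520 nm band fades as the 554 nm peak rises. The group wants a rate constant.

I need to decide whether less dye stacking really means separation. I would doubt it if the rhodamines were pinned by short linkers inside a rigid assembly. Dyes held that way can be too constrained to pair, and may stack better once the structure loosens. I would then need anisotropy, with sparse-label and lifetime controls, to tell which way the sites had moved.

These dyes are on long, flexible spacers, though, so they can already find a stacked orientation in the duplex. Displacement takes the partner entirely out of reach. I can read the fading band as strand release and work with the spectra I have.

I will subtract the baseline and use absorbance at 554 nm, which is linear in the amount of product. With the invader in excess, I will fit each trace to A(t) = Afinal + (Ainitial − Afinal)exp(−kobs·t) and inspect the residuals. Then I will plot kobs against invader concentration. If that plot is linear, its slope is the second-order rate constant, which I will report with the temperature and salt concentration.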